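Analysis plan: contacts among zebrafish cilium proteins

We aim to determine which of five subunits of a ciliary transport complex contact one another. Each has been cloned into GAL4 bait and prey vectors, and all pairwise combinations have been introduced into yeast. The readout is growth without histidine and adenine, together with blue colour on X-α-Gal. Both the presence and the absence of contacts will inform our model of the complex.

The outcome will be the proportion of viable colonies responding among 100 patched individually per combination, without pooling. Authentic contacts can register in just 5–20% of colonies, and at 10% a six-colony test misses about half the time. That range has little evidence behind it, so we will report every proportion.

A contact requires an excess over both equally sampled empty-vector controls by Fisher's exact test, reproduced in a second transformation. A responding minority qualifies, subject to pull-down confirmation. Combinations without responders will be classed as undetected, with an approximate 95% upper bound of 3%.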